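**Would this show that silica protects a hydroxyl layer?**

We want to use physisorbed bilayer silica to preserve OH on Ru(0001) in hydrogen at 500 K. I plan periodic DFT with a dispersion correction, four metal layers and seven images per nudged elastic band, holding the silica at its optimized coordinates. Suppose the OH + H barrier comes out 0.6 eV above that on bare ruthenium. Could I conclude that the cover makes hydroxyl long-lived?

**Best answer**

Your calculation holds a loosely attached sheet in one place, although its position during reaction is unknown. Whenever a model settles such an unknown by a constraint, the barriers inherit that choice, probably because it decides how much room the transition state has overhead.

Here the sheet is silica, and allowing or forbidding sliding can move the OH + H barrier by about 0.7 eV, more than your whole supposed effect. Fixing the height probably adds excess repulsion too. You could be crediting the cover with protection that your constraint supplied. Yet simply releasing it lets the entire sheet shift for each intermediate, which a real film anchored elsewhere may not do.

Replace the frozen calculation with two limiting cases, both built from the optimized starting structure. In one, relax every film coordinate. In the other, fix x and y of each film atom and leave z free. Relax the adsorbates and upper metal layers in both, run separate bands, and keep your bare reference.

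Include OH formation, hydrogen entry and water escape through each silica layer, since hydroxyl lifetime may depend on how quickly hydrogen arrives. Then solve a kinetic model for each series without mixing their energies. Claim protection if both give a longer lifetime than bare metal, and otherwise report the range.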